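At 1% oxygen, natural killer cells among other blood cells give a weaker interferon response than controls on day three, but a stronger one on day seven. The controls probably lose output as they divide. The general difficulty is that a system goes on evolving after the effect of interest, until its final state misrepresents the beginning.

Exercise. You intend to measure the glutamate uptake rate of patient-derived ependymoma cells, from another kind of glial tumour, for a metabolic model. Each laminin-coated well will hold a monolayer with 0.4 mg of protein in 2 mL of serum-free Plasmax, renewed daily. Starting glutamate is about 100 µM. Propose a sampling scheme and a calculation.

Solution. A limited stock is delivered once and then left to be used. If it runs out, every further hour dilutes the apparent rate. The first hours after feeding correspond to day three, and the following morning to day seven. The risk here is an underestimate, with no reversal, and it would give the model too little uptake capacity.

Glioblastoma monolayers in this medium can deplete glutamate in about 3 hours, then remain near zero for 21. Their 24-hour consumption is therefore set by supply. Evidence from other laboratories is mixed, and ependymoma may behave differently, so your scheme must test for depletion.

Take medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, including cell-free wells, and fit the corrected early decline. If it were 30 µM per hour, uptake would be 30 × 2 ÷ 0.4, or 150 nmol per hour per mg, whereas the exhausted endpoint would give about 21. Report the early rate, provided that several fitted points are well above the assay's floor and removing the last barely alters it.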